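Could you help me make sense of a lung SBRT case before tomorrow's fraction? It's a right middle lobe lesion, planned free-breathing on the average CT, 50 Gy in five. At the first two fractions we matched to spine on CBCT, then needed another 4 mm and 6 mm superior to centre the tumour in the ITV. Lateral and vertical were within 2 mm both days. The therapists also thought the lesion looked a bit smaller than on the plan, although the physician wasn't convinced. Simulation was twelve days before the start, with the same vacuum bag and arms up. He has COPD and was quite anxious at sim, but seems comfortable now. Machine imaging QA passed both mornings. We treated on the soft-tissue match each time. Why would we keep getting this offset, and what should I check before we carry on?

My best bet is a baseline shift in his breathing. An anxious patient with COPD may breathe at a higher lung volume, putting the tumour lower at simulation than it sits now. Matching to soft tissue was reasonable, provided the CBCT showed its full motion.

There are three causes to consider, likeliest first:

- If his baseline has changed, the diaphragm should also sit higher relative to the spine, and shallower breathing would make the blurred lesion look smaller. Keep matching to tumour if motion and organ doses remain acceptable.
- The CBCT may be underrepresenting inhale, so check the preset. A scan of about 6 seconds can lose most of a large excursion, possibly once travel exceeds the lesion's diameter, though that threshold is uncertain in patients. The lesion then looks small and superior, and centring it in the ITV overcorrects. Use a 60-second or 4D scan and register to the average CT.
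- The 4DCT may have caught unusually deep breaths, stretching the ITV inferiorly. Look for an irregular trace or sorting artefacts, and rescan if you find them.

Today, register both CBCTs to the spine and compare the tumour's superior edge and the diaphragm with the planning exhale phase. If both sit higher, the shift is probably real. If the superior edge agrees and only the inferior part is missing, suspect shallower breathing or CBCT sampling. Shrinkage this early is unlikely, so don't trim the ITV, but have the physician look for new collapse or effusion.

Also recalculate with the 6 mm isocentre shift, checking whichever of the bronchial tree, heart, chest wall and cord are near tolerance, because a tumour match moves the dose relative to them.

Tomorrow, let him settle, then take a 4D-CBCT, or a slow CBCT if that's all you have, with the physician and physicist present. Treat if the whole excursion is covered as planned and organ doses hold, then image afterwards for drift. If coverage is doubtful, a constraint fails or the offset keeps growing, hold the fraction and repeat the 4DCT with a view to replanning.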